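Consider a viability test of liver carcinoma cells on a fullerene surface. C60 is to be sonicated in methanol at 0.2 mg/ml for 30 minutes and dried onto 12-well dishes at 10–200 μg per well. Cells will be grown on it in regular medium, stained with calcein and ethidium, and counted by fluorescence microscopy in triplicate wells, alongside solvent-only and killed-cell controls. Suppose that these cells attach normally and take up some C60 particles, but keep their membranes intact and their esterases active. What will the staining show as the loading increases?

Calcein fluorescence develops when intracellular esterases cleave the dye precursor and an intact membrane retains the product, whereas ethidium stains nuclei only when membranes are damaged. Could a dried coating simply keep the C60 away from the cells? Here they attach directly to it and take up particles, so they are exposed. A fine dispersion might deliver a different dose, but this test concerns growth on the surface, where both membranes and esterases remain functional. From 10 to 200 μg per well, nearly all cells will therefore stain green, with only occasional red nuclei, as in the solvent-only wells. Killed controls will stain red, and measured viability will stay high and flat as loading increases.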